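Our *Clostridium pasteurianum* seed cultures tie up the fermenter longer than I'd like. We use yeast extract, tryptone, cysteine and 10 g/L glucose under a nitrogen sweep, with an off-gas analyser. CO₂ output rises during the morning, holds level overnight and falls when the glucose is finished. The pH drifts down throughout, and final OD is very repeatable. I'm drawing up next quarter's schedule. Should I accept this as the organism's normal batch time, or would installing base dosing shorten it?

Test for a missing trace nutrient, starting with iron, before doing either. A culture limited only by sugar should accelerate until it runs out. Your level overnight output suggests that growth stalls much earlier while fermentation carries on. Yeast extract and tryptone can supply too little metal, and the resulting cultures still repeat well, acidify and finish their glucose.

1. Sample glucose and OD across the level stretch to confirm that sugar remains while little biomass forms.
2. Run a glucose-free control with a washed inoculum. Any early peak it shares with your cultures comes from the complex ingredients.
3. Double the yeast extract, the tryptone, and both together. A later plateau suggests that they carry the scarce nutrient, although doubling may not supply enough.
4. Run the decisive comparison, splitting one preculture between plain medium, medium with 20 µM iron(II), and other candidate nutrients added singly. That iron dose is 5.6 mg/L of the sulfate heptahydrate. Try iron(II) chloride at equal molarity to exclude a sulfate effect. If nothing helps, test pH control and product inhibition.
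5. If iron helps, titrate it at 0, 5, 10, 20 and 40 µM. Fit cumulative CO₂ at plateau onset, in mmol/L, as a + b × added iron. Leave cultures without a plateau out of the fit, because they give only lower bounds. The medium supplies roughly a/b µM, and the supplement needed is (expected total CO₂ − a)/b. Estimate that total from a completed batch.
6. Confirm that at this dose the rate rises until glucose is exhausted. Then remeasure biomass and batch time for your schedule.

Iron shortage can roughly double batch time in *C. ljungdahlii*, but that evidence is narrow and cannot set your organism's dose or gain. Recheck when ingredient lots or glucose concentration change, and hold iron constant afterwards because it can alter the product mix.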